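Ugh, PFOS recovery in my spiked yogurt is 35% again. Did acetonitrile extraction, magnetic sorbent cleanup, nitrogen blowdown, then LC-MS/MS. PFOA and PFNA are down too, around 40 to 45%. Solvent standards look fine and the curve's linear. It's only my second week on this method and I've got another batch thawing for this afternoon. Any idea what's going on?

My best bet is that the cleanup sorbent is holding on to your PFAS, with ion suppression from the yogurt a close second. Good solvent standards don't rule out either.

Before committing this afternoon's batch, keep it in the fridge and run four portions of one yogurt, spiked at the same equivalent level before extraction, before cleanup, before blowdown or in the final vial. Include an unspiked portion, and compare blank-corrected raw areas with a solvent standard.

- If recovery jumps when you spike after cleanup, it's the sorbent. Carbon and amine phases can both retain PFAS, so try half the amount, rinse it twice with 1 mL of methanol containing 0.5 to 1% ammonium hydroxide, and pool the rinses with the extract. If your method instead binds and elutes the PFAS, check the loading pH and keep the washes for analysis, since acetone or acetonitrile alone can strip them from magnetite coated with primary-secondary amine (PSA).
- If even the final vial spike is low, it's suppression. Dilute the extract fivefold or inject less, and freeze out the fat before cleanup.
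- If only the spike before extraction is low, PFAS are staying with the curd. Use about 10 mL of acetonitrile with 1% formic acid per 5 g, shake hard, salt out and extract a second time.
- If recovery only improves when you spike after blowdown, they're probably not redissolving. Stay around 40 °C, stop short of dryness and rinse the walls with methanol before adding water. Use polypropylene tubes.

If you only have time for one test, do the final vial spike on an existing extract, since that separates suppression from real loss. Also check your arithmetic, because an overlooked aliquot or dilution factor would lower all three similarly.

Add labelled standards before extraction if you aren't already, as they correct for both loss and suppression. If the batch must run today, do that and save half of each raw extract, so you can fall back on WAX cartridge cleanup.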